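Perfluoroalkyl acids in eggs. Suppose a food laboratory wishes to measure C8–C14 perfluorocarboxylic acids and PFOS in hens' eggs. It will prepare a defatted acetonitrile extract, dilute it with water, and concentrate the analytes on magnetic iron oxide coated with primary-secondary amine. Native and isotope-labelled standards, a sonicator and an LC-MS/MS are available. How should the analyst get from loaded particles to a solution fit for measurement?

An amine surface suggests discarding an organic wash and eluting with ammoniated methanol. Yet when these particles are loaded from defatted milk extract at pH 6, brief sonication in plain acetone elutes long-chain PFAS. Acetonitrile and methanol also release them, so a sonicated wash removes analyte. This is established for milk, and the milk procedure must be checked on egg.

1. Prepare a blank and egg spiked with native compounds. Withhold the labelled standards for now, and keep fluoropolymers away.
2. Extract 2 g with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
3. Centrifuge, hold the supernatant at −20 °C for an hour, and filter out the fat.
4. Dilute 1 mL twentyfold with water and adjust to pH 6.
5. Vortex with 20 mg of particles for 10 minutes. Separate magnetically and save the liquid.
6. Sonicate in 2 mL of acetone for 30 seconds and collect it. Save any other wash or later basic eluate separately.
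7. Only now add labelled standards to each fraction. Filter the acetone through 0.22 µm nylon, evaporate, and redissolve in 200 µL of methanol. Measure every fraction.
8. Divide each blank-corrected amount by the amount spiked times the share of extract loaded.

The late addition of standards matters because complete release is not established even for milk. Standards added at the start are lost along with the analytes, so a corrected recovery can look excellent despite poor elution.

If much is missing or remains in the loading liquid, trace that loss first. If another wash or a basic eluate holds much, analyse it too. Otherwise, adopt the acetone alone for routine eggs, adding labelled standards before extraction and running blanks and spiked egg with each batch.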